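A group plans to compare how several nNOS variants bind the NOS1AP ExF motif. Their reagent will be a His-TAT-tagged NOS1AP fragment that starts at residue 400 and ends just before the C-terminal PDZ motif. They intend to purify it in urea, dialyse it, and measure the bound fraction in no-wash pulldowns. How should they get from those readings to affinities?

A pulldown counts bound fragment, whichever motif holds it. That can mislead when PDZ occupancy matters, since denaturing preparations of the two-motif fragment bind well but compete poorly for the pocket. This construct lacks the terminal motif, so its signal reports anchor binding, which is equally good after either purification. For one site, Kd = [free fragment][free nNOS]/[complex], and rearranging gives a bound fraction of [free nNOS]/(Kd + [free nNOS]). The group should purify in urea as planned, titrate each variant, subtract bead background and fit that curve.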